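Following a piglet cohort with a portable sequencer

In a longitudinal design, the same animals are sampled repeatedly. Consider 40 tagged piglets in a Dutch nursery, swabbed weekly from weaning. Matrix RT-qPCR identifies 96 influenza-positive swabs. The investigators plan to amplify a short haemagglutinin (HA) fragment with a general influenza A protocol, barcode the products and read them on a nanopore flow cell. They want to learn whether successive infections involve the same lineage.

Sequencing depth cannot recover a template that never amplified. General HA primers established on bird viruses may fail on most European swine samples, including those with low Cq values. In a cohort, this can hide an entire wave of one lineage.

Build the library from a pool of lineage-matched pairs. Align current regional avian-like H1, human-like H1, pandemic H1 and H3 sequences separately. Select one pair for each, covering 180–230 bases around the cleavage site, with well-matched 3′ ends and minimal degeneracy. Use every primer at 0.2 µM in a single 45-cycle, one-step RT-PCR, annealing at 55°C. Purify and barcode the products, ensuring that clean-up and read filters retain short fragments. Trim the primers and classify reads against lineage references.

Choose each episode's strongest swab, since most above Cq 30 will probably still fail. Evidence on yield is sparse, so first take known positives of each lineage through the whole workflow. If another segment amplifies from a strong HA-negative sample, examine the binding sites. Distinguishing close relatives within a lineage calls for longer amplicons.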